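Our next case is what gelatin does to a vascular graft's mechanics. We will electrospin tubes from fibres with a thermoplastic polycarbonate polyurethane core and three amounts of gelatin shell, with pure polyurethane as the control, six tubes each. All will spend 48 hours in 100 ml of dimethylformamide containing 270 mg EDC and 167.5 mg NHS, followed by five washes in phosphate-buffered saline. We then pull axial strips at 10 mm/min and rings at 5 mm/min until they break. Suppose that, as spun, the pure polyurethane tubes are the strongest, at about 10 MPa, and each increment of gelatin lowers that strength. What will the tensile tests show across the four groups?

We might expect the as-spun ranking to carry through, with pure polyurethane near 10 MPa and each addition of gelatin lowering the strength. That requires the polyurethane to survive the cross-linking bath, so we first ask what the bath does to it. EDC and NHS couple carboxyl groups to amines and have little to react with in an ordinary polycarbonate polyurethane. The solvent matters far more. A thermoplastic polyurethane is held together by chain entanglement and hydrogen-bonded hard segments, with no covalent network, and dimethylformamide is a standard solvent for preparing its spinning solutions. Fibres around a micrometre across should swell and begin dissolving within minutes, and we are giving them 48 hours in 100 ml.

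Could the shells protect the cores? Gelatin is largely insoluble in dimethylformamide and may become partly cross-linked, but a thin shell with defects and cut ends is unlikely to exclude solvent for two days. We should expect the cores to swell and largely leach out. More gelatin may leave a more coherent remnant, and any trapped polyurethane will precipitate during the saline washes, but that will not rebuild the original fibres. Giving every group the same soak does not rescue the comparison, because it removes the main load-bearing material.

To measure gelatin's contribution, we should cross-link in a medium that preserves both polymers, such as EDC/NHS in roughly 90 to 95% ethanol. We would compare the mass, fibre appearance and strength of soaked and unsoaked polyurethane before committing all the tubes.

With the protocol as written, we will not obtain the four-group strength series in either direction of testing. The pure polyurethane controls will dissolve, leaving nothing to mount, and the gelatin-containing tubes will at best leave weak, gelatin-rich remnants whose strength says little about the intended grafts.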